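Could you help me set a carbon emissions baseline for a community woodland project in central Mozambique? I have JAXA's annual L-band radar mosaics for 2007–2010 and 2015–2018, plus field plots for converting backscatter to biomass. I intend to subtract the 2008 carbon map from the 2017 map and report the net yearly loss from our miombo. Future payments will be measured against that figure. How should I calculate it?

That subtraction could bill false change as emissions, because these mosaics can carry satellite-path stripes and a sensor offset of about 1 dB. In practice, moisture does not fully explain the sensor discrepancy.

Match the sensors at stable sites, avoiding steep slopes and wetlands. Compare all 16 early–late pairs, mask path segments with unusual change, and average each period, weighting years by surviving pairs. This is workable, without being proven better than plain averaging or moisture correction. Base your emissions figure on whichever version best removes stripes and keeps held-out stable sites unchanged.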